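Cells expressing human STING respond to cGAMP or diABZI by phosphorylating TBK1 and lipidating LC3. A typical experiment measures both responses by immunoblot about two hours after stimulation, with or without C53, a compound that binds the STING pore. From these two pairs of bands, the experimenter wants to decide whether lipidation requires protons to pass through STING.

Suppose lipidation requires both delivery to post-Golgi vesicles and proton flow. Roughly, lipidation = delivery × channel activity. Simultaneous C53 can confine STING to pre-Golgi puncta, driving delivery toward zero and concealing the second factor. Those puncta still activate TBK1, so phosphorylation cannot measure delivery.

Testing the channel therefore requires preserving transport. Because C53 does not undo completed lipidation, it must also precede that response. Hence, stimulate first, add C53 when Golgi STING intensity divided by total STING intensity peaks, and image Golgi entry and exit. Evidence for trapping varies between laboratories, so test it locally.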